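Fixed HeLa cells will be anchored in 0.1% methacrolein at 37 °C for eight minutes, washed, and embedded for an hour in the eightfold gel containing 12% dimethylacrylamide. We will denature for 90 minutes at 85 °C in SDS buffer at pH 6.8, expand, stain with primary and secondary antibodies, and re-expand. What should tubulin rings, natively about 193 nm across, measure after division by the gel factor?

Antibody bulk is a minor concern, because labelling follows expansion and its contribution is divided by eight.

The plan does chemically treat a dense structure and then trust it to follow its surroundings. Such treatments can defeat their purpose, but only when pushed beyond their optimum. With methacrolein, probably through overfixation, centrioles lose about 15% of their expanded diameter at 20 minutes and a third at three hours. This draft's eight minutes falls within the 7–10 minute optimum, and its gel and denaturation let centrioles keep pace with the gel. Expect rings near 1,600 nm, converting to roughly 190–200 nm.

1. Run the protocol as written.
2. Measure the gel before and after expansion.
3. Measure about 20 end-on rings and divide their mean diameter by the gel factor.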